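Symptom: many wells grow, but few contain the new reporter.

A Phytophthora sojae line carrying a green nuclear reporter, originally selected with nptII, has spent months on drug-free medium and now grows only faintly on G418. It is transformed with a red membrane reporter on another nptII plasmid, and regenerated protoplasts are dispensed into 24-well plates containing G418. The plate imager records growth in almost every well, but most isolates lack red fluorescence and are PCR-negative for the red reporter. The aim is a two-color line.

Likely cause: the original nptII is only partly silent. Faint growth looks close enough to sensitivity, but such a recipient yields many survivors that took up no DNA. Confirm this by dispensing protoplasts that received no plasmid into selective wells.

Remedy: replace the recipient before screening more wells. Passage several green lines without drug, and keep those that retain fluorescence but show no growth on 50 μg/ml G418, judged against wild type and a resistant line. Their nptII transcript must also be undetectable by RT-PCR, with actin and resistant-line controls amplifying. Finally, their untransformed protoplasts must regenerate well in plain wells and leave every G418 well empty.

Repeat the transformation at that concentration, again with no-plasmid wells. Purify candidates through single zoospores, genotype them, and check both reporters.

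There is no need to find a line that has lost nptII DNA, because a fully silent copy does not stop the incoming one from working. Experience with this is narrow, so validate each recipient, and move to oxathiapiprolin selection if control wells keep growing.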